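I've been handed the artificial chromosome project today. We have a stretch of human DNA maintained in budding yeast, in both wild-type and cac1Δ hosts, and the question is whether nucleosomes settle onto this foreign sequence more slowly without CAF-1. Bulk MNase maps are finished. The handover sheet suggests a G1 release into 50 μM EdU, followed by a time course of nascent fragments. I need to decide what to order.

Replication is semiconservative, so heavy DNA copied in light medium becomes heavy-light and can be isolated without any analogue. I need that here, because EdU at a dose harmless to wild type can activate the checkpoint and derail S phase in cac1Δ. I could mistake that stress for slow settling.

I'll order ¹³C₆,d₇-glucose, ¹⁵N-ammonium sulphate and CsCl. Both hosts will grow until fully heavy, move to light medium while arrested, and enter S phase without EdU. I'll fix timed samples, digest with MNase, band the DNA and sequence heavy-light against heavy-heavy, checking that replication progresses similarly before comparing the insert's nucleosomes.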